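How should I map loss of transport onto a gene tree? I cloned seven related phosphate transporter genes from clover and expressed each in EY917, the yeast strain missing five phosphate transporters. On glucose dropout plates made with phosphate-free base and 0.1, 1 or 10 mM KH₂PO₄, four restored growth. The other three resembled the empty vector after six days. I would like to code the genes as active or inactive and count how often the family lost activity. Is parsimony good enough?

Coding every nongrower as inactive is the usual approach, but it can turn weak transporters into evolutionary losses. Your plates require each protein to meet the entire phosphorus demand. Neither parsimony nor likelihood can recover activity that the assay missed, so retest first.

Pregrow the strains in selective medium with 1 mM glycerol-3-phosphate (G3P), an organic phosphorus source that keeps this mutant growing. Wash them and withhold phosphorus for four hours. Spot tenfold dilutions from an OD₆₀₀ of 0.5 onto 0, 0.1, 1 and 10 mM phosphate, each poured with and without 1 mM G3P. Put empty-vector, known-transporter and wild-type controls on every plate. At 28°C, read supplemented plates around day three and the others through day six.

A clone that beats the empty vector only when both G3P and phosphate are present should be coded as probably weakly active. An equal advantage on G3P alone does not count. Label the remaining negatives "not detected in yeast." Experience with this supplement covers few proteins, so check any inferred loss by radiolabeled uptake.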